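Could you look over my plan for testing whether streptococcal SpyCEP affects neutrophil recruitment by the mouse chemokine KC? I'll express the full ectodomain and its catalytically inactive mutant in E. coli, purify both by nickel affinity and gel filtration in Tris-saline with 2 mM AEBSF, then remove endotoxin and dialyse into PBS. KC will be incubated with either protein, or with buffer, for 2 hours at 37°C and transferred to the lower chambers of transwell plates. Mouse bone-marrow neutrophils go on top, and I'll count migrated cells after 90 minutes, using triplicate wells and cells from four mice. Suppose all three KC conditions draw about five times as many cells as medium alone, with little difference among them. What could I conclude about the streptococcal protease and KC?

Consider what the enzyme experiences before it meets KC. SpyCEP is a subtilisin-like serine protease, and it spends hours of purification in 2 mM AEBSF, which covalently sulfonylates catalytic serines. Dialysis removes free inhibitor but leaves that modification in place. At this concentration and exposure, most or all of your wild-type protein will probably reach KC as inactive as the mutant. KC then stays intact, and the neutrophils meet the same gradient in all three conditions.

Expression in E. coli could also alter folding or maturation, but the ectodomain can assemble into active enzyme there, so that is a much smaller concern than the inhibitor.

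You could conclude that KC attracts your neutrophils, but nothing about whether active SpyCEP affects it. The similar fivefold responses are what an inactivated preparation would give. Purify both proteins again without AEBSF or PMSF, working cold and quickly. Before the transwells, confirm cleavage of interleukin-8 by gel shift, check KC in the same way, and choose a KC dose on the rising part of its response curve. With active enzyme, I would expect KC to be cleaved and to recruit fewer cells than after mutant or buffer treatment.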